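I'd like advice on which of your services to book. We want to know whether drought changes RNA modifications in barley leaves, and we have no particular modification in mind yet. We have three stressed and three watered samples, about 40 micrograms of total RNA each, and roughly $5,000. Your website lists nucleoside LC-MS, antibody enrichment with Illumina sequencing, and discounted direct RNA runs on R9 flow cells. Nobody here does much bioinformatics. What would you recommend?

Book nucleoside LC-MS on all six samples. It identifies and quantifies many modifications at once, and you can analyze the results in a spreadsheet.

- Request a quote for a broad panel, normalized to unmodified nucleosides and run in one randomized batch.
- Send about 5 micrograms of each DNase-treated sample and freeze the rest.
- Expect total RNA to reflect mainly rRNA and tRNA. Check electrophoresis traces, because chloroplast RNA loss during drought could mimic a modification change.

Save the remaining money to confirm hits in more plants, since three per group reveals mainly large effects. If mRNA is your priority, ask about two rounds of poly(A) selection first, although yields will be tight. Antibody enrichment becomes useful once you have a target. Skip R9, which needs substantial analysis and rarely identifies an unknown modification.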